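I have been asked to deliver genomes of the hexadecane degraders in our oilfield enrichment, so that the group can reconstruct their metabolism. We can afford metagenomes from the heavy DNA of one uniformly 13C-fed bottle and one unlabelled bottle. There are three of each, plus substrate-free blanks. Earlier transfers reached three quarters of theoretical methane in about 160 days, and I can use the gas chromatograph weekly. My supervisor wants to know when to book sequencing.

Those genomes depend on the degraders having built enough heavy DNA by harvest. My 160 days describes only ordinary hexadecane. Although the usual kinetic isotope effect is just a few percent, the fully labelled compound can be consumed a month or two later. If I opened everything together, I could spend the budget on barely labelled DNA and an unsuitable control.

So methane will decide. Each week I will subtract the blank and divide by 12.25 times the moles of hexadecane added, harvesting each treatment when that reaches 0.75. I will freeze the earlier DNA, keep the sequencing date flexible, and warn that incubation could take 320 days.

Should I lose instrument time, I will take single controls on days 144, 160 and 184, and labelled bottles on days 168, 224 and 272, have their methane measured before extraction, and sequence the pair closest in conversion, preferably short of the plateau to limit cross-feeding.

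The lag is thinly documented, so my own two curves will show whether we have it.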